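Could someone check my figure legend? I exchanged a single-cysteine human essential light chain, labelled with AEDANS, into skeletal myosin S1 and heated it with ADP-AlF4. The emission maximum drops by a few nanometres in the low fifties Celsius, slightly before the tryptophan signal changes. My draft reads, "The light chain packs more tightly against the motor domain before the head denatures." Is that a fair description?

That legend could describe tighter binding when the chain is actually falling off. You are treating bluer emission as closer packing, yet AEDANS on an unattached essential light chain can peak about five nanometres below its position in S1.

Put some of your labelled chain, without heavy chain, into the assay buffer. Excite at 365 nm and compare its spectrum with that of unheated S1. Do this even if you skip other controls, since support for that shift is slim and your cysteine may differ. Then track I450/I535 for both samples at one heating rate. A consistently higher, unchanging ratio for the isolated chain favours release, while indistinguishable starting spectra require some further explanation.

For physical evidence, cool samples withdrawn during the ramp, centrifuge them at 140,000 g for 20 minutes and check by gel whether light chain stays dissolved once heavy chain is gone. Check also that the step lies near the first calorimetric transition.

With that support, write, "The blue shift probably reflects light-chain dissociation accompanying unfolding of the regulatory domain."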